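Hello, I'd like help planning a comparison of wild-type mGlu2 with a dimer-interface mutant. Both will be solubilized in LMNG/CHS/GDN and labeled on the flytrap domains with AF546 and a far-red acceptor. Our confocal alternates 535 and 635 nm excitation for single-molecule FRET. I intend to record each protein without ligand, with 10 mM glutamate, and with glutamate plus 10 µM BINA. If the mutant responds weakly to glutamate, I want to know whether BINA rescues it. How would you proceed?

Most people would start with a saturating 10 µM of BINA and compare the histograms directly, and that is right for your experiment. The dose needs lowering to 1 µM when the donor is AF488, because adding BINA raises the fluorescent background under 488 nm excitation, something learned at the bench without a formal comparison. You excite AF546 at 535 nm, where 10 µM works.

1. Passivate the wells with 1 mg/ml BSA for at least an hour, so that the dilute receptor stays in solution.
2. Dilute each protein to 30 to 100 pM in your detergent buffer. At this concentration, dimers cross the focus essentially one at a time.
3. Prepare your three conditions for each protein, giving wild type and mutant the same incubation time and temperature.
4. Acquire all six samples at your normal 535 and 635 nm powers.
5. Run your standard burst search, and keep the bursts of intermediate stoichiometry, which come from dimers carrying both dyes.
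6. Apply your routine corrections, build the FRET efficiency histograms, and fit them all with the same model. Wild type without ligand serves as the resting reference, and wild type with both ligands serves as the active one.
7. Divide the area of the active population by the total area in each histogram. For each protein, subtract the fraction in glutamate alone from the fraction in glutamate plus BINA.

Rescue would appear as a mutant active fraction that lags behind wild type in glutamate and approaches it once the modulator is present. Go ahead with the six samples as designed, using 10 µM BINA for both proteins.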